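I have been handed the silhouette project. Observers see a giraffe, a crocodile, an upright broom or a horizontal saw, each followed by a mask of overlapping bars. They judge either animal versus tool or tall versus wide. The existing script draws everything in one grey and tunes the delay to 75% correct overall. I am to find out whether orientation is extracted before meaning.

A quick run could announce that orientation comes first when the bars merely hide tall things better. Anyone answering "tall" on empty-looking trials would collect extra points, while the animal/tool task, with one tall item per category, would collect none. One grey does not ensure one visibility.

So I need detection measured picture by picture. I'll interleave the four with 50% blanks, jitter the mask, and ask only whether anything appeared, at delays from chance to ceiling. Each observer gets a bootstrapped d′ per picture and delay: z(hits) minus z(false alarms on the common blanks). The middle delays matter most, because the extremes conceal differences.

If giraffe and broom lag, I'll raise their contrast or change the bars, then measure again. Once all four are similar, each keeps its settings in both tasks, at common delays clear of floor and ceiling.

This remedy is largely untested, so I'll keep a detection block and check errors by picture. Even matched pictures won't equate the features the two decisions need.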